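The brain-scan denoiser ICA-AROMA removes different components each time it starts from a new random seed. The shift can reverse a ranking of cleaning pipelines, yet resampling participants from a single run never reveals it.

People told to read either a big letter or the small letters composing it show a speed bias that is consistent within a session. It repeats poorly a week later, probably because passing states affect the whole sitting.

Both internal checks freeze something that matters.

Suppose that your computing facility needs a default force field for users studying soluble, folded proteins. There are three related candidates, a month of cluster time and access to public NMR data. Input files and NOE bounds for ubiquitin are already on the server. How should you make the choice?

Replicating ubiquitin is convenient, but would freeze the protein and leave its contribution out of the error bars.

| Field | Varied | Frozen |
|---|---|---|
| Imaging | Participants | Seed |
| Perception | Trials | Session |
| Simulation | Velocities | Protein and metric |

Proteins can differ more than force fields do, so you could confidently install a default that suits few users. Unlike in imaging, extra seeds won't expose this.

Simulate dozens of diverse monomers in triplicate. Because NOEs average over an ensemble, pool replicates before calculating violations. Check whether the largest cluster on one possibly misassigned residue. Measure J-couplings, hydrogen bonds and surface area too, and choose from mixed-effects fits with force field fixed and protein random, stating the trade-offs between metrics.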